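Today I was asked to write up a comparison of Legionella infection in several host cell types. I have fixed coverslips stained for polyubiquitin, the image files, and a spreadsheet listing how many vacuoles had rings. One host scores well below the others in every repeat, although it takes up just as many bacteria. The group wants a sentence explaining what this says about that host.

Writing "reduced recruitment" now could turn a visibility problem into a biological claim. The antibody labels cytosol too, and a bright interior would conceal rings in every repeat.

Intact cells are still my starting point, since mouse marrow macrophages and U937 generally give some 55–80% positive wild-type vacuoles. Masking is disputed in U937 and unestablished in Drosophila Kc167, so I need to check our own cells. I'll compare wild type with the translocation-defective dotA mutant in each host at the same unsaturated settings. Clear separation means I can score them as they are.

If bright cytosol buries the wild-type signal, I'll gently disrupt every host in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors, spin the postnuclear supernatant onto coated coverslips, fix, and stain. I'll score at least 100 membrane-marked vacuoles per replicate against dotA, verifying that handling leaves the low-background host and negatives unchanged. A vanishing gap would point to masking. Meanwhile, I would describe the obscured host as not reliably assessable in intact cells.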